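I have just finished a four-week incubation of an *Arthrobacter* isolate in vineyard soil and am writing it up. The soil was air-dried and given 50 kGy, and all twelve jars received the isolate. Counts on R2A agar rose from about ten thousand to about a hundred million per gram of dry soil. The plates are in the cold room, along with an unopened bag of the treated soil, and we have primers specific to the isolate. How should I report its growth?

Identify the colonies on your saved plates and incubate the spare soil without inoculant before you claim any growth. For now, your final count is only a ceiling on the recoverable *Arthrobacter*. Dry soil can retain living *Deinococcus* or other tolerant bacteria after 50 kGy, and four moist weeks would give them ample time to multiply on dead biomass. They could then form colonies on R2A, however clean your technique was.

1. Sort the colonies on the day-zero and final plates by appearance, and count each type. Pink or red ones hint at *Deinococcus*, but color settles nothing.
2. Test several of each type with your primers, including a pure culture and a no-template reaction as controls. Weight each type's positive fraction by its share of the colonies, and add these to obtain the confirmed fraction, f.
3. Fill replicate sterile jars from the unopened bag. Add sterile water to the original moisture, and repeat the original temperature and handling for all four weeks.
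4. Plate these jars on your original schedule, including the final day. Read the plates for a week or longer and record the detection limit. An early blank is insufficient, because rare survivors need time to become detectable.
5. Report log2(fN/N0) net doublings, where N is the final total and N0 is the confirmed starting count, each per gram of dry soil.

If the jars yield nothing and the colonies are yours, the apparent thirteen or so doublings stand. If other organisms turn up, give the corrected figure and explain that competition may have lowered it. To measure growth alone, repeat with soil autoclaved in its final jars shortly before inoculation and retested.

Too little is known about the frequency of survival to predict which outcome you will get, so let these checks decide.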